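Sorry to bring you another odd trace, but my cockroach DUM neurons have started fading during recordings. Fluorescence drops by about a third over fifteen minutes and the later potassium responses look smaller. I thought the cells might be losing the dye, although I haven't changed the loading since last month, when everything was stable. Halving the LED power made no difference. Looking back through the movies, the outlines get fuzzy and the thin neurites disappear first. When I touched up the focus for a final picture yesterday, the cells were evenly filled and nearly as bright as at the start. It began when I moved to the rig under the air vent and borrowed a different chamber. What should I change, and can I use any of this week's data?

This looks like focus drift, since refocusing wouldn't restore lost dye. The draught is likeliest, followed by chamber movement.

1. Deflect the vent or shield the rig, and let the microscope and saline equilibrate for 30 minutes.
2. Clamp the chamber, check the coverslip seating and slacken the tubing.
3. Image stuck-down fluorescent beads for fifteen minutes with perfusion running. If they still drift, try your old chamber, then use focus lock or refocus between stimuli.

Early, sharp stretches of this week's data are usable, and clear later responses still show that a cell responded. Exclude blurred stretches from amplitude comparisons, judging by sharpness rather than response size, because ΔF/F won't reliably correct defocus.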